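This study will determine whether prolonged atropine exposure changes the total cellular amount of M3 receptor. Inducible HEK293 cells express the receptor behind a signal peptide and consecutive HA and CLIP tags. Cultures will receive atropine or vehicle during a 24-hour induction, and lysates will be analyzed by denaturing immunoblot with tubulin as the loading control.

The primary outcome will be (mature + immature receptor) / tubulin, using background-subtracted signals and anti-SNAP/CLIP detection of the receptor. Anti-HA can overlook the dominant, N-glycosylated mature species, so improved maturation could masquerade as receptor loss.

Bands will be assigned on the anti-SNAP/CLIP blot. They must be absent from parental cells, and the mature band must shift to a faster position when about 6 µM tunicamycin is present throughout induction.

Because evidence on anti-HA is sparse, both antibodies will be tested on shared lysates, with HA data accepted only if the patterns agree.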